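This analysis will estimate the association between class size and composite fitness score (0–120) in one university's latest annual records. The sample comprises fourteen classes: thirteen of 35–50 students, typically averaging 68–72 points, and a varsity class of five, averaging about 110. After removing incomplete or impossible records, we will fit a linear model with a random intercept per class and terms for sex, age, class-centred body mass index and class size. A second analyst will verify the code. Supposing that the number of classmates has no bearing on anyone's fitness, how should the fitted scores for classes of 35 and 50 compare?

Class size varies only between classes, so its slope rests on fourteen points. Thirteen cluster near 70, while the varsity class lies about 37 students below their average size and 40 points above their average score, giving it great leverage. The random intercept will not absorb this, because the model fits better by tilting the line than by allowing one enormous class deviation. As estimated class variance grows, classes are also weighted more equally, so having only five students offers limited protection. Class-centred body mass index cannot explain differences between classes, and checking the code will reveal nothing wrong.

The fitted score for a class of 35 will therefore exceed that for a class of 50, by very roughly 10 points depending on within-class scatter, although size has no effect. That gap would reflect the selection of athletes into a small class.

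We will estimate the slope with the varsity class excluded or given its own indicator. Fitted scores at 35 and 50 should then agree within sampling error.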